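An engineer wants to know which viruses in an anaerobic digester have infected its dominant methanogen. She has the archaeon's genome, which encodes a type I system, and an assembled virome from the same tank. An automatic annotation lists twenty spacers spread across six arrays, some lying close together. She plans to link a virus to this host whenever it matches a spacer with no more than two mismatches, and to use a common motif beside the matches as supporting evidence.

Question 1. Why could her plan miss viruses that the spacers really came from?

Answer. Each array offers few repeat copies, and the first and last are often degenerate. The program may therefore report only part of the repeat and count the rest as spacer. About three quarters of these bases will mismatch a true target, so seven would add about five mismatches and break the link. At the 5′ end, they also cover the position of the protospacer adjacent motif (PAM), which longer flanks cannot restore. All six arrays could carry the same mistake.

Question 2. What should she do before searching?

Answer. Above all, she should look for a terminal block that the spacers share. She retrieves the arrays with adjacent DNA, separates repeat families, and orients them from transcription data or a characterized related repeat. She then stacks the unique spacers from each end in turn and computes the top base frequency per column. A run of nearly fixed terminal columns marks the block, which ends where diversity begins. A single fixed base is insufficient, because chance or acquisition bias could explain it.

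She transfers the block to the adjoining repeat, extends the outermost repeat equally despite any divergence, and confirms that internal repeats agree among themselves and with any known relative. Variable ends and full-length repeats need no change. Finally, she aligns the gaps between nearby arrays to find overlooked degenerate repeats and their spacers.

Question 3. How should she then find and judge the links?

Answer. She searches the corrected spacers against the virome and plasmids, excluding arrays, and extends hits to full length before filtering. She extracts about ten bases per side on the spacer-matching strand, removes redundancy and plots each flank. A motif directly at the 5′ edge, shared across independent spacers, supports the links. Mismatches concentrated at one end point to a remaining boundary error, while a 3′ motif points to reversed orientation. Evidence for how widely the annotation error occurs is limited, so her own stacks must decide whether to trim. The PAM stays provisional without an interference assay.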